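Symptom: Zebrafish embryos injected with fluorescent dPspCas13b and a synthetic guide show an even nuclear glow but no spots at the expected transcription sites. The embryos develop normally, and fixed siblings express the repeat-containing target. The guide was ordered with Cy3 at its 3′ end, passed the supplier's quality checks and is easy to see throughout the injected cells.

Likely cause: The dye sits on the direct repeat. PspCas13b guides run 5′-spacer-repeat-3′, and the protein must recognize that repeat. Cy3 there can abolish labeling, probably by disturbing folding or recognition. Red fluorescence shows only that dye was delivered, and adding more dPspCas13b tends to raise background.

Remedy: Reorder the same guide as 5′-Cy3-spacer-repeat-3′-OH, HPLC purified, and state that the repeat must stay unmodified. Cy3 alone on the spacer end generally gives better signal-to-noise than a plain guide. You may also put 2′-O-methyl phosphorothioate on the first three spacer nucleotides. Preassemble about 5.6 µM protein with 8.4 µM guide, and inject about 1 nL at the one-cell stage.

Check: Evidence for this failure is limited to one dye, guide and ortholog, so run unmodified and non-targeting guides alongside. Score nuclear puncta in the protein channel, exclude the larger nucleolar aggregates, and confirm by single-molecule FISH.

If you change proteins, locate the spacer again. RfxCas13d guides have the opposite layout and take their modifications at the 3′ end.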